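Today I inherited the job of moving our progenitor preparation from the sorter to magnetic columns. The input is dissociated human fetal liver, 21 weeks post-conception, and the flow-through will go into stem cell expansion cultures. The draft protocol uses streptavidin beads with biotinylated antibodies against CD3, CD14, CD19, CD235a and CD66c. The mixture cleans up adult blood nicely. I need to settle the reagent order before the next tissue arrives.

Whatever sticks to the column never reaches my cultures, so what will anti-CD66c catch? Like CD33, it stains fetal liver CD34+ cells broadly at this age, and I might lose most of them. Success with adult blood cannot reassure me.

Before adding beads, I will examine an undepleted aliquot by flow, giving each cocktail antibody its own color and a fetal fluorescence-minus-one control. Within CD34+CD38−CD45RA−CD90+CD49f+ cells, I will calculate the share that each antibody labels. I am leaving CD66c out, and will not substitute CD33, unless that share proves negligible across donors.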